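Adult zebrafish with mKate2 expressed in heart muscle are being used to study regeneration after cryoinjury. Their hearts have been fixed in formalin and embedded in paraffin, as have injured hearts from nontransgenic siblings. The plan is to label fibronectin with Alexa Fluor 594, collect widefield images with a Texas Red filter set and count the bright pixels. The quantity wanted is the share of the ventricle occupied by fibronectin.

A camera sums all the light that its filters admit. These filters admit both Alexa Fluor 594, emitting near 617 nm, and mKate2, emitting near 633 nm. Because mKate2 can retain its own fluorescence through formalin and paraffin processing, muscle belongs in that sum.

Let F be the ventricular fraction stained for fibronectin, R the fraction with reporter above threshold, and B the fraction with both. Neglecting autofluorescence, the measured fraction is M = F + R − B. Since B cannot exceed R, any error is upward. Muscle fills much of a ventricle, so M could be several times F.

To make M equal F, choose a channel where R is effectively zero. Find it by imaging dewaxed transgenic and sibling hearts, both injured and carrying only DAPI, at matched exposures. Additional light in transgenic muscle marks a channel as occupied. This step also tests survival in fish, which is only an extrapolation from qualitative observations in mouse airway.

Alexa Fluor 647, excited near 640 nm, is a sensible candidate. Fix its threshold from those controls, verify that R is negligible, and only then measure fibronectin.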